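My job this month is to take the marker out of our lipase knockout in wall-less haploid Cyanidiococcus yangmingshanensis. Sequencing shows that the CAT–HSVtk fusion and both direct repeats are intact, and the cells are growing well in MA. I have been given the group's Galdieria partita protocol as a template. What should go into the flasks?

I cannot borrow Galdieria's ganciclovir. It hardly slows CAT–HSVtk Cyanidiococcus, so unchanged cells would crowd out the rare recombinants. I will use 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL in MA without chloramphenicol. That dose comes from one background, so I will check knockout and wild type with and without it. By day 7, most treated knockout cells should be dead and wild type alive. I will hold the dead-looking flask for regrowth near day 21, then confirm marker loss in clones by PCR and renewed chloramphenicol sensitivity.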